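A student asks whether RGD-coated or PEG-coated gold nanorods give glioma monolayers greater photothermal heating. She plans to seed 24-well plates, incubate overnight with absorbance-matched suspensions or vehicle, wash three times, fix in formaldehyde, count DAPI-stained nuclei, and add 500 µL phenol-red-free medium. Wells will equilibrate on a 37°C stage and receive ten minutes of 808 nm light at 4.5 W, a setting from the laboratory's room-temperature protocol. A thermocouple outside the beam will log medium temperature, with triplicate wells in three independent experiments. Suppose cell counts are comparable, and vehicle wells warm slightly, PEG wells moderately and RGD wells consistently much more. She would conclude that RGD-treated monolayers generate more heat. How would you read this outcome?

By the time the laser is switched on, the cells have been washed, fixed and stained, so it matters whether the measured property survives that treatment. Binding and uptake happen overnight, while the cells are alive and their integrins are working. Washing removes free rods, and formaldehyde should hold the bound and internalised ones in place. Gold converts light into heat without any help from metabolism, so dead cells are acceptable here. Fixation could slightly alter particle spacing or the local refractive index, but both groups are treated alike, and this is unlikely to create a large, consistent difference.

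Rods crowded into endosomes may couple optically and shift their absorption relative to 808 nm. Matching the starting suspensions therefore does not make temperature a direct measure of gold uptake. However, she claims only that the treated monolayers generate more heat, which holds whether the cause is more rods or better absorption. Comparable nuclear counts make cell number an unlikely explanation.

The borrowed 4.5 W setting also deserves thought, because starting at 37°C gives a higher final temperature than starting at room temperature. Living cells might die and detach during exposure, but these are already fixed. Strongly heated wells may lose more energy through evaporation, and any rod reshaping would tend to reduce absorption. Both effects would more probably narrow the gap than produce it. The thermocouple sits outside the beam, limiting direct heating of the probe, and the slight warming of vehicle wells shows that medium, plastic and stained cells contribute little.

I would accept her reading and go ahead as planned. With the outcome described, I am fairly confident that RGD-treated monolayers generate more heat under these irradiation conditions, and the risk that preparation or measurement produced the ranking appears low.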